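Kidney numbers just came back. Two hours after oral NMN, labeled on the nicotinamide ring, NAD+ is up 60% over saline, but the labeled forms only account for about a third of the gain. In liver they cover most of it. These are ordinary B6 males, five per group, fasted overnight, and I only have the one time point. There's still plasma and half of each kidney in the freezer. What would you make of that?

Taken at face value, kidney gained unlabeled NAD+, suggesting that NMN increased synthesis from endogenous precursors or slowed consumption. Ordinary cleavage to nicotinamide would not explain it, because the ring keeps its label.

- Check the uncertainty first. With five per group, that third is imprecise, so test whether absolute unlabeled NAD+ really exceeds saline.
- Check tracer purity and every labeled mass. Deuterium at the redox-active position can be lost, making tracer-derived NAD+ look lighter.
- Powder the remaining kidney and measure NAD+ and NADH, since a redox shift could raise NAD+ alone. Profile labeled and unlabeled nicotinamide, nicotinic acid and their ribosides there and in plasma.

More unlabeled precursor in plasma would favor supply from another tissue, perhaps nicotinamide displaced from liver. If labeled nicotinic acid riboside and unlabeled nicotinamide riboside both rise, the enzyme BST1 may be swapping the labeled ring for endogenous nicotinamide, though that is a long shot in normal kidney. If the gain holds, sample at 0.5, 2 and 6 hours next.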